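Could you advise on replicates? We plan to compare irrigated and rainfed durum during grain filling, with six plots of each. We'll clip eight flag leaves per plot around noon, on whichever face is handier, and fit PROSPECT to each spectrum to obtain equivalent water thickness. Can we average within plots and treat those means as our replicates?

Averaging over mixed surfaces made me pause. If a score responds to some side trait, a group containing more of that trait gets a shifted mean, however well you replicate.

That would matter with an index contrasting 860 and 1600 nm. A wheat flag leaf's lower face reflects more in the first band and less in the second, probably through structure or composition. Plots with more underside readings would look wetter, even though the strong water bands favour the upper face.

But the problem needs a measure that responds to face. Yours is model-fitted water thickness, which tracks water regime without detectable face bias in durum flag leaves at this stage. Clip as planned, average the eight values, and analyse six replicates per treatment.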